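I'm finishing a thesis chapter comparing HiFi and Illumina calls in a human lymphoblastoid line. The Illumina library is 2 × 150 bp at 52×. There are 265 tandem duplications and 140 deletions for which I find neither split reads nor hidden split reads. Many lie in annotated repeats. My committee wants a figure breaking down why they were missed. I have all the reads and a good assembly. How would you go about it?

Make a scatter plot of junction distinctiveness against error-free coverage, with one panel per variant type. Repeat annotations would mislead you, since about three in four unsupported duplications can be expected to have recognisable junctions.

Get the alleles right first, or both axes will be wrong. Phase the HiFi reads and build consensuses with 2 kb flanks for calls at least 4 kb apart. Discard any with extra or wrongly sized events, residual haplotype variants, or fewer than three closely matching spanning reads.

For x, slide a 150 bp window through every breakpoint-crossing position. Plot the fraction scoring higher against the reference plus only that variant than against the plain reference.

For y, realign your Illumina data to the consensuses and plot the number of exactly matching reads spanning the breakpoint. Add supported variants in grey for comparison.

Points left of 0.3 are uninformative, and possibly undersequenced too. From 0.5 rightward, points below five reads suggest poor sequencing, though not its mechanism. The upper right calls for checking alignment and caller cutoffs. Label each region with its percentage.

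Finally, simulate 150 bp reads at 52× from your assembly. The lower right group should acquire support.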